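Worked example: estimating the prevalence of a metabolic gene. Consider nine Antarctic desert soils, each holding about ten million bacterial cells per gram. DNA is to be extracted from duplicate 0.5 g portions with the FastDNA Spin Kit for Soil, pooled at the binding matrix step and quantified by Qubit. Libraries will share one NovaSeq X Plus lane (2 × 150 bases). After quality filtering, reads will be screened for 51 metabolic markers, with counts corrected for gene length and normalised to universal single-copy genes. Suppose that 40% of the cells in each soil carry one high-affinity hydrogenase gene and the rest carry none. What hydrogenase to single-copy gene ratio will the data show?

Let's start with 100 cells. They contribute 100 copies of each universal single-copy gene and 40 copies of the hydrogenase. Once we correct for gene length, read counts should follow those copy numbers, giving 0.4 regardless of genome size.

Now imagine that we got a wrong ratio despite acceptable Qubit readings and good sequence quality. Working backwards, we might suspect reagent DNA, which both duplicate portions would share and which could add single-copy genes without hydrogenases. Our pooled gram contains ten million cells, or roughly 30 to 50 ng of DNA. Even at 10% recovery we have a million genome equivalents. To pull 0.40 down to 0.30, we would need about 330,000 contaminating genomes lacking the gene. Reagent backgrounds are more usually in the rough range of hundreds to thousands, so they would barely move the ratio. We may need a low-input library preparation, but we have plenty of independent molecules.

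We could also have extracted an unrepresentative sample. High-affinity hydrogenases are common in tough-walled actinobacteria, and Qubit cannot tell us which cells stayed intact. To reach 0.30, carriers would have to be recovered at only about two thirds the efficiency of other cells. That would be a serious concern with gentle lysis, but this kit uses vigorous bead beating, so a smaller bias is more likely.

Finally, cold, dry soil can preserve DNA from dead cells. That changes our answer only if it is both abundant and substantially different in hydrogenase frequency. It should come largely from the same local community, and nothing given suggests such a difference.

We should therefore expect a hydrogenase to single-copy gene ratio of about 0.4 in each soil, using the mean of the single-copy markers as the denominator. With one copy per carrier, that corresponds to about 40% of cells.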